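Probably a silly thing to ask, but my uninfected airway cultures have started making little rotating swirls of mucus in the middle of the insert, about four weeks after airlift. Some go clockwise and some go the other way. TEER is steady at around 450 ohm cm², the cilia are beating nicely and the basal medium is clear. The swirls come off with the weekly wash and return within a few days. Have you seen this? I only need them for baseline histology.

Those swirls are normal and are often called mucus hurricanes. They form in well-differentiated airway cultures when neighboring cilia coordinate their beating and push mucus around the circular insert. Either direction is fine, and with steady TEER, active cilia and clear medium, your cultures sound ready for histology.

For clean epithelial morphology, soak the apical surface in warm PBS for about ten minutes, aspirate gently, and fix from both sides in 10% neutral buffered formalin. If you want to preserve the mucus layer, skip the wash and use a nonaqueous fixative such as methacarn.

Bisect the membrane and embed it on edge so that sections include both center and periphery, since thickness can differ beneath a swirl. H&E plus Alcian blue/PAS will cover architecture and goblet cells.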